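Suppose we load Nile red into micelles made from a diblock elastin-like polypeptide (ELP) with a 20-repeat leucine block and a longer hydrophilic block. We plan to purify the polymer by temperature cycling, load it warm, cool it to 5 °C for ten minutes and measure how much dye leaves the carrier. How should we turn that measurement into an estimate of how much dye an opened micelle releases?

Begin with a balance. Let f be the fraction of loaded dye whose carriers come apart, r the fraction those carriers release, and b the fraction that leaks from surviving particles. The measured release is then

R = f × r + (1 − f) × b.

The obvious reading, R = r, assumes that f is 1. Long leucine ELPs do redissolve near 5 °C, but a tagged 20-repeat leucine ELP, in at least one case, remains aggregated in PBS after heating and minutes of cooling. Labs have reached differing results, and a diblock is another molecule, so this is grounds for testing f. Low release alone cannot distinguish a small f from a small r.

The balance leads to four steps.

1. Make sure the polymer survives purification, since anything still precipitated leaves with the cold pellet. Warm and spin a small portion, resuspend to working concentration in ice-cold buffer, mix gently on ice for 30 minutes and spin cold. Compare pellet, supernatant and unheated sample on a gel before discarding anything.
2. Keep the normal purification if the polymer is in the supernatant. If much is pelleted, try less time warm and bath sonication on ice before the cold spin, then confirm recovery. This is workable for the simple 20-repeat chain above roughly 0.4 mg/mL and worth trying for the diblock.
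3. Test disassembly directly, which matters most. Give loaded micelles the exact cooling schedule of the release assay and run dynamic light scattering at 5 °C. Look for single chains, under about 10 nm, because micelles can survive without clouding the liquid or pelleting.
4. Measure R on a matched sample. Do not sonicate during this stage, since you would then be measuring release caused by sound as well as cold.

If only single chains remain, take f as approximately 1 and report R as r. If particles remain, report R as overall release after ten cold minutes and test a longer hold before estimating r.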